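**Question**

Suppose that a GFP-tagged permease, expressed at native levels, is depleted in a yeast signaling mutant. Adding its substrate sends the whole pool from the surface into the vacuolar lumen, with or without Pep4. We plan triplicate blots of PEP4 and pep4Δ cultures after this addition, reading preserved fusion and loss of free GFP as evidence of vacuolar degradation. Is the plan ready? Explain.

**Model answer**

Overexpression artifacts are excluded by the native expression level. The subtler issue is reliance on one disruption, whose side effects can be mistaken for its intended effect. Scrambling a simulated neural network's weights, for instance, overstates the value of learned wiring, probably by unsettling activity too. Likewise, deleting PEP4 can rescue a protein that shows no vacuolar entry, possibly by changing nutrient signals.

That misreading requires a pool of protein spared outside the vacuole. Here there is none, because all the permease reaches the lumen in both strains. Preserved fusion therefore reflects failed digestion after delivery. Run the blots as planned, and interpret rescue with Pep4-dependent GFP release as vacuolar degradation.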